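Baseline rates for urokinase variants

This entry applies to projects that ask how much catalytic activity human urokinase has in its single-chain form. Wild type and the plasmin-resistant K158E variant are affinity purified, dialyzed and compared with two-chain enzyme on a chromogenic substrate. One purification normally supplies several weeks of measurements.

Most people would simply refrigerate K158E, trusting the mutation. However, urokinase apparently still cleaves it after residue 158, creating activity that looks intrinsic.

1. Add benzamidine to 10 mM to both proteins directly after dialysis, because cold alone does not stop cleavage.
2. Gel-filter one aliquot into inhibitor-free buffer just before each session, because benzamidine depresses rates.
3. Measure at once and discard leftovers, because they are now unprotected.
4. Remake batches whose rates rise above their fresh values beyond replicate error. Evidence for mutant activation is limited, and lasting protection needs checking.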